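Seeing mouse melanoma cells grow more slowly, you might hastily decide that your respiratory inhibitor has fully blocked its target. But a dose taken from human cancer cells can leave much of their respiration running, possibly because the drug's binding site differs between the species.

Now think of a chemist storing an amine-bearing acrylate polymer. Simple ester chemistry says that lowering the pH by two units slows breakdown a hundredfold. This polymer gains only about tenfold, probably because of conditions around its amino groups. Both people have treated a number belonging to one class as though it belonged to all.

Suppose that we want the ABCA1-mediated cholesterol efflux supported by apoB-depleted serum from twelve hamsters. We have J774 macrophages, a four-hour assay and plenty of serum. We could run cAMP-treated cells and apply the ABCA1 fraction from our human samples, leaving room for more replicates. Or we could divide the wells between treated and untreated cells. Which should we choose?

That fraction is our borrowed dose, our simple-ester rule. It will make hamsters look human whatever their serum does, and replication cannot remove the bias.

We have reason to suspect an overestimate. With mouse serum, ABCA1 contributes only about 1 point, somewhere from 0 to 2, of a 10–12% total, and human expectations can be severalfold too high. Hamsters needn't match mice either, so divide the wells. Give half 0.3 mM cpt-cAMP for 16–18 hours, and run every serum at least in triplicate on each half. Subtract the respective blanks, take treated minus untreated efflux, and report that difference beside both totals, keeping any negative values when you average.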